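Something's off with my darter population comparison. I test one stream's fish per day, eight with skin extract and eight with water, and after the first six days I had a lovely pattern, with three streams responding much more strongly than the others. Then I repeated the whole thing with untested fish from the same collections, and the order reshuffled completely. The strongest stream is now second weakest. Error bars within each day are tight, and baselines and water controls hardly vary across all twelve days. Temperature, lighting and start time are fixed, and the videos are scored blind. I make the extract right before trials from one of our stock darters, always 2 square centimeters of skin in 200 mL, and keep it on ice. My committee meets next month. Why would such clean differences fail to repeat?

My best bet is that you've been ranking your extract donors. Each day has one stream and one extract from one fish, so stream and extract potency are confounded. Equal areas of skin can differ considerably in potency with the donor's condition, size and reproductive state. All eight fish share that day's batch, so the error bars are tight but omit the variation between batches. Steady baselines and water controls fit too, since neither involves extract.

The quickest check is to make separate extracts from three or four donors and test them on one stream's fish, interleaved on the same days, with about six fish per extract. If the spread resembles your original stream differences, you have your explanation. If the extracts perform alike, look next at daily differences in preparation and time on ice. Decay would show in your existing data as weaker responses later in each session.

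For the rerun, pool skin from ten or so donors, homogenize and filter it as one batch, and freeze single-use aliquots, ideally at minus 80°C. Make more than you expect to need. Pilot a thawed aliquot at a few dilutions and choose one giving an intermediate response, since a saturating dose could hide real differences. Then test all six streams every day in random order. One cue fish and one control per stream daily gives you your eight per group in eight days, with day as a block in the analysis. If freezing weakens the cue, fresh extract works with this design too, because every stream shares each batch. If fish or time are short, skip the donor check and go straight to this.

For your committee, plot the twelve daily effects by stream. You effectively have two replicates per stream, so include day as a random effect on the cue response. You can show that the darters respond to skin extract, while whether the populations differ remains open until the rerun.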